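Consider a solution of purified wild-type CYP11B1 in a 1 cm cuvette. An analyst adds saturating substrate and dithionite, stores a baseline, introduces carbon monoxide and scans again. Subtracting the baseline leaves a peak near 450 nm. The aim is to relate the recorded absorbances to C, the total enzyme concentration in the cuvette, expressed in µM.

Only ferrous heme binds CO, so ferric enzyme cancels on subtraction. If a fraction f forms the complex, Beer's law gives ΔA450 − ΔA490 = 0.091fC.

The usual calculation assumes f = 1, but dithionite reduces substrate-saturated CYP11B1 only partly, so C is underestimated.

To bring f to 1, use 5 mM Cymal-5 instead of substrate, verifying in absolute spectra that the 448 nm peak wholly replaces the 392 nm band. Then C = (ΔA450 − ΔA490)/0.091.

To eliminate f altogether, leave the enzyme ferric and saturate it with substrate. Since ε393 = 96 mM⁻¹ cm⁻¹, C = A393/0.096.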